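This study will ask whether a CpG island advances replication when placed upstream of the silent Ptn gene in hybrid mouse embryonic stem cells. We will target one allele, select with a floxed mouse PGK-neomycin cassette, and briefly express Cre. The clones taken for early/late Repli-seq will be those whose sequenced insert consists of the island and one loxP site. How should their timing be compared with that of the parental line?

A mouse PGK marker can advance timing at this locus while it remains in place, which would call for a cassette-only control. Our profiled clones will have lost the cassette, promoter included, so the ordinary parental comparison is appropriate.

For two independent clones, we will calculate log2(early/late) per allele in 50-kb windows, take edited minus unedited, and subtract the corresponding homolog difference in parental cells. If both clones show an advance beyond replicate variation, we will attribute it to the island insertion.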